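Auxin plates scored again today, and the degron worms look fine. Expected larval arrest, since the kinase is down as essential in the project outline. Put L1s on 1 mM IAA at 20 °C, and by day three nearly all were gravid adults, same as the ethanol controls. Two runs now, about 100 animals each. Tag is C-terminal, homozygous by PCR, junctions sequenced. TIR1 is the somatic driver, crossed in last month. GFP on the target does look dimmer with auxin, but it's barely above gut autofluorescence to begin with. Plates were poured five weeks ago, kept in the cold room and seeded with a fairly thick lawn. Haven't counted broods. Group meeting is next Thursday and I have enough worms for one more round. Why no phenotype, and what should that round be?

My best bet is incomplete depletion, since dimmer GFP could leave plenty of kinase.

- Old plates and thick lawns may weaken dosing. I'll pour fresh 1 and 4 mM IAA plates, seed thinly and keep them dark.
- TIR1 could be segregating or silenced, so I'll check its genotype and expression.
- The kinase may be essential in the germline or embryo, which my assay misses. I'll check what the outline's claim rests on.

For this round, I'll split L1s across fresh, old and ethanol plates, alongside a proven degron strain if available. I'll image away from the gut against untagged worms, then count broods and hatching from ten adults each.

Arrest only on fresh plates means dosing. Persistent GFP means trying TIR1(F79G) with 5-Ph-IAA. Healthy worms without GFP send me to germline TIR1 and a balanced null.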